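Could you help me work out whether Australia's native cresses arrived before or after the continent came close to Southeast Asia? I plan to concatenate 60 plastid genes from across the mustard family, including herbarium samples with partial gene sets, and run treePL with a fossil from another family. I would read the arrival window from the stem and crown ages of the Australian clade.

A tree can keep its shape while its timescale changes. With treePL and a lone outside fossil, the plastid crown of at least one plant family can come out roughly two-thirds older under a revised pipeline, for reasons still unsettled. Gaps of 15–20 million years can escape the bootstrap interval, so test your arrival window directly.

Keep the plastid genes apart from any other genome. Date matrices requiring 9, 30 and 48 genes per sample, recording every interval. Filtering is known to move that family's mitochondrial age, but for plastids it is an open question. Watch which Australian species drop out, and don't assume stricter is better.

Next, align a modest gene subset with and without codon awareness, retaining the taxa defining your crowns and the fossil node. Date both on one topology with identical settings. If they disagree by more than your interval, inspect them and try both on all 60 genes. Otherwise keep one. In either case, vary smoothing and calibration bounds on one tree.

Report the spread, and say "before" or "after" only if every arrival window agrees.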